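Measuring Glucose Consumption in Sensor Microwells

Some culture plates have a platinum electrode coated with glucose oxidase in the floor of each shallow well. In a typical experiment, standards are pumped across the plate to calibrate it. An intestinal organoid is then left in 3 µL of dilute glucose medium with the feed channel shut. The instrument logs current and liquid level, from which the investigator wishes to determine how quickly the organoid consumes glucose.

The platinum senses hydrogen peroxide released by the enzyme. A shut microwell, like a hanging drop, can retain this product, and a few micromolar may give as much current as a hundred micromolar glucose or more. Applying the flow calibration then overstates the glucose left and understates consumption.

Instruments differ, so begin by testing yours at the intended volume, concentration, and duration. Equip each well with an enzyme-free hydrogel electrode, and leave some wells without organoids. Calibrate before and after, since peroxide damages the enzyme. Direct conversion is acceptable when the enzyme-free signal is comparatively small and the vacant wells read correctly once evaporation is included. Where peroxide is substantial, treat it as a second species.

1. Continue recording until the slow decline is evident, which usually takes hours.
2. Fill a well with peroxide alone, shut the feed, and obtain the clearance constant kP from the decay.
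3. Fit the liquid volume to V(t) = V0 − Et, where E is the evaporation rate. Convert background-subtracted current I to y = I·V/V0.
4. Take y as proportional to the peroxide amount p, with glucose amount g obeying dg/dt = −kg and dp/dt = kE·g − kP·p.
5. Fit y = a·exp(−kP·t) + c·exp(−kt). The exponent that does not match the measured clearance describes glucose.
6. Estimate enzyme consumption as kE ≈ S/(F·V0), where S is the calibration slope and F is Faraday's constant. This applies to a thin coating that captures half its peroxide. The organoid's constant is kS = k − kE.
7. From the initial concentration C0, calculate C(t) = C0·exp(−kt)·V0/V(t). Consumption equals kS·C(t)·V(t).

Similar wells should share kP, and occupied wells should contain less peroxide. Complex fitted exponents suggest transport delays, which may require a diffusion simulation. The model assumes thorough mixing, a linear sensor, first-order uptake, and no cellular peroxide removal. Because it has little validation, confirm absolute rates by assaying the well contents.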